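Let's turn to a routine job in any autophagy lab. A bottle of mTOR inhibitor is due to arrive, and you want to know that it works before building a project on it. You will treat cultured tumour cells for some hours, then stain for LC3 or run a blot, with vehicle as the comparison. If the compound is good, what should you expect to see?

A quick verdict of "LC3 didn't go up, so the drug is dead" can put an active compound in the bin. Good drug can move LC3 in either direction, because autophagy both generates LC3-II and degrades it, and you are looking at the balance.

The example to remember is temsirolimus in RCC4 renal carcinoma cells. At 40 micromolar and nine hours, puncta and LC3-II both go down, even though mTOR is inhibited. Faster removal of autophagosomes is the probable reason. Those cells have high basal autophagy, which may contribute, but the large dose or late sampling could matter just as much. So you can't predict your own result from your baseline.

Get your expectation from a batch you trust. Run it beside vehicle in your cells, at your dose and time, at least three times, and set limits from that. If it reliably raises LC3, require a rise. If it lowers LC3, require a comparable fall. Then, in samples with no chloroquine, confirm that phospho-S6 is lost and total S6 is unchanged. Accept the bottle when it meets both tests.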